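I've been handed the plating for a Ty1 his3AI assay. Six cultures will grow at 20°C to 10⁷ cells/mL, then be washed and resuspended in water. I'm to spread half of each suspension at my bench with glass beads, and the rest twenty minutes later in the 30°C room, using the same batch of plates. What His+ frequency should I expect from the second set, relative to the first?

There is an interval between two readings of a mixed population, so I should ask whether one type could pull ahead. Given generations to work with, even a modest reproductive edge changes the proportions.

That does happen with this reporter. Overnight regrowth at 30°C lowers the His+ fraction, probably because Ty1 activity handicaps cells, and early stationary cultures can show about sixfold lower apparent rates than mid-exponential ones. If my second halves were being regrown, I'd predict a drop.

But overtaking takes divisions. These cells will sit in water for a small fraction of one doubling time, so neither type can outgrow the other. Both halves represent the same exponential harvest.

I expect equal frequencies, within counting error. I'll resuspend and plate as instructed, then divide His+ counts by viable counts, allowing for dilution.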